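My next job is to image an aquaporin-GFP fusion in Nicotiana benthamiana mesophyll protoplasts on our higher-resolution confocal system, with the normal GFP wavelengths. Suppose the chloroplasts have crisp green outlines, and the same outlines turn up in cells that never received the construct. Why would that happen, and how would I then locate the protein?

I would be seeing the chloroplasts' own fluorescence, which can mimic envelope labeling and persists at higher resolution. Which pigment emits it is unsettled: chlorophyll leakage, flavins and carotenoids are only candidates. I therefore cannot count on blocking red light, and a sharper ring proves nothing about GFP. I will take the samples for lifetime imaging and compare the outlines with GFP at the plasma membrane. If they contain its lifetime component and lie on the envelope itself, I will assign the protein there. If not, I will report only the clearly labeled membrane.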